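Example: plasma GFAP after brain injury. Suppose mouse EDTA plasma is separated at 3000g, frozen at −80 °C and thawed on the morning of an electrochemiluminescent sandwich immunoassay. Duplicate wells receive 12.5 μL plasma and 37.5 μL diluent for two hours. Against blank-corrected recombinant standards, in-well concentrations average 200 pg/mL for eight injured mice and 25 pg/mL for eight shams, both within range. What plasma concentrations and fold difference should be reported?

Each well contains 12.5 μL of plasma in a total of 50 μL, so the dilution is fourfold. Because the stated values are in-well concentrations, each must be multiplied by four, and that factor cancels in the ratio.

One difference between samples and standards is storage history. Repeated freezing and thawing could aggregate or degrade GFAP and change its recognition by the antibodies. Here, however, the plasma is stored at −80 °C and thawed once, on the day of assay, which GFAP tolerates well. An equal proportional loss would leave the ratio unchanged, and even halving the apparent difference would require recovery to differ twofold between identically handled groups. Nothing described makes that likely.

A second difference is that the standards are recombinant protein, whereas the samples contain native GFAP and its fragments in 25% EDTA plasma. A proportional matrix effect would shift both absolute values but largely cancel between groups. An additive plasma background would not cancel, and would matter most in the shams. For illustration, an uncorrected 5 pg/mL in each well would make the true ratio 195/20, or nearly ten. With diluted plasma, two-antibody recognition and both means within range, there is no particular reason to suspect a large background or apply a correction. The concentrations are, as usual, expressed relative to the assay's calibrator.

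The values to report are mean plasma GFAP concentrations of 800 pg/mL in injured mice and 100 pg/mL in shams, an eightfold difference, with a statement that they are corrected for the fourfold dilution.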